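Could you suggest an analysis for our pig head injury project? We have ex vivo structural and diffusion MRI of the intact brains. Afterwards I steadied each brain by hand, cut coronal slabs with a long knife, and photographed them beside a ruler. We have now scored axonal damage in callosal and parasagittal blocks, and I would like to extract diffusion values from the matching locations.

Plan on two registrations per photograph. During slicing, the cleft between the hemispheres changes width and one half probably creeps ahead of the other. Left and right can then belong at different scan depths, and a single smooth fit compromises right through your blocks.

1. Draw separate left and right 3D masks on the structural scan. Reduce each photograph to grayscale at the scan's resolution.
2. Compute MIND, the modality independent neighborhood descriptor, from each pixel's resemblance to its eight neighbors. Your cost is the summed Euclidean distance between descriptors in the photograph and resampled MRI. Use a gradient-free optimizer with bounds.
3. With the left mask, try rigid poses spanning roughly 20 mm in depth and 30° around each axis. Polish the best at increasing resolution, then fit a 3D affine.
4. Spread about 32 control points evenly and fit their in-plane shifts, using Gaussian radial basis interpolation.
5. Release depth and refit all three directions simultaneously. Do not skip this, since the previous step may have squeezed the wrong anatomy into a convincing shape. Permit more than 3 mm. Human slabs can require around 6 or 7 mm, so start there and see whether your points hit the bounds.
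6. Repeat steps 3 to 5 with the right mask.
7. Form T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), so no seam crosses your callosal samples. I would ease w from one on the left to zero on the right, adjusting the width for callosal alignment without folding, although that choice is untested.

Throughout, display the photographed gray-white border on the MRI, including the blended midline. A different gyral pattern suggests wrong depth. The Jacobian should show modest size changes, around a tenth. Finally, adjust each stained section linearly against MRI within about 2 mm of depth.

Blending has been judged only by eye, so check landmarks you did not fit before extracting diffusion values.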